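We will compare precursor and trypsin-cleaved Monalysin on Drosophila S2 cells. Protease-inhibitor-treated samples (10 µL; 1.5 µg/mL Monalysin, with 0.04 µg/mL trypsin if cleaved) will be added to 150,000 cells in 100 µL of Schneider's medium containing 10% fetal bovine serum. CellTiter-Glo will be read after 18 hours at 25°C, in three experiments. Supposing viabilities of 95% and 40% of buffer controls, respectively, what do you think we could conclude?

You could conclude that trypsin cleavage converts Monalysin from a largely inactive precursor into a form toxic to S2 cells. At a final concentration of about 0.14 µg/mL, the cleaved protein lowers the viability signal by 60% over 18 hours, compared with 5% for the precursor.

Only the cleaved sample contains trypsin, so it is natural to ask whether that contributes. The elevenfold dilution leaves about 4 ng/mL, roughly a hundred thousand times less than is used to detach cultured cells. It has also been treated with inhibitor and enters serum containing a large excess of antiproteases. It could not plausibly cause this loss. Both protein samples receive the inhibitor, so that does not explain their difference either.

CellTiter-Glo measures ATP, so report the result as ATP-based viability, with the mean and spread of the three experiments. The precursor's 95% is within ordinary assay variation and indicates little or no toxicity at this dose. The comparison supports proteolytic activation, as expected for a pore-forming protoxin.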